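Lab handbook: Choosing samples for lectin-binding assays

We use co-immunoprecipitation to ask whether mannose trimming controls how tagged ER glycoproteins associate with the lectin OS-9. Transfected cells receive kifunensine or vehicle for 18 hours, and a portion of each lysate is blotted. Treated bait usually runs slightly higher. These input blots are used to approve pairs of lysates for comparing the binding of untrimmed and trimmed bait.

1. Look up whether the bait loses its signal sequence slowly. Keeping it adds roughly 2–4 kDa, much like retained mannose, and could alter binding by anchoring the bait in the membrane.

2. Before approving any pair, blot denatured aliquots with and without PNGase F, placing the digests in neighboring lanes. This step matters most, because removing N-glycans does not always erase the shift. With overexpressed EDEM1, a gap can outlast digestion after long, high-dose kifunensine exposure. Delayed signal cleavage is only a suspected cause, and other baits may behave differently.

3. Verify that more enzyme lowers the bands no further, since incomplete digestion can also leave a gap.

4. Approve pairs whose digested bands comigrate, because their shift comes from N-glycans.

5. Hold the other pairs, because a binding difference could reflect changed polypeptide, changed glycans or both. Test anchoring by carbonate extraction, aggregation by solubility in 1% Triton X-100, and signal retention by N-terminal mass spectrometry. Do not credit their binding differences to trimming alone.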